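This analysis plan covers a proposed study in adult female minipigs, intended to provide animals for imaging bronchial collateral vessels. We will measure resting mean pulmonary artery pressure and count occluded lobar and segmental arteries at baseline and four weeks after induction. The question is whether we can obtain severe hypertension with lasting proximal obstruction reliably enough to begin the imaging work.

Induction will use long silk suture alone, because clot can lyse and microspheres leave proximal vessels open. In young, uncastrated male Landrace × Large White pigs, silk gives persistent large-artery obstruction and mean pressures of approximately 50 mmHg at four weeks. Its efficacy and safety in adult female minipigs are unproven, so that protocol is our starting point.

Size 0 strands of 15 cm will be flushed in separately during three weekly sessions, ordered left, right, left and excluding the right cranial lobe artery. We provisionally expect 15–30 per session. Dosing will cease above mean pulmonary pressures of 40, 45 and 50 mmHg respectively, or earlier upon reduced cardiac output, mean systemic pressure below 60 mmHg or complete occlusion.

We will report each animal's pressure change, measured on room air at normocapnia, alongside its occlusions and strand count. All deaths will be reported, with an initial allowance of one quarter.

The first three animals will have angiography and pressure recordings before and after each session and four weeks after the last. If occlusion persists, pressure approaches 50 mmHg and induction is tolerated, we will enroll the imaging cohort.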